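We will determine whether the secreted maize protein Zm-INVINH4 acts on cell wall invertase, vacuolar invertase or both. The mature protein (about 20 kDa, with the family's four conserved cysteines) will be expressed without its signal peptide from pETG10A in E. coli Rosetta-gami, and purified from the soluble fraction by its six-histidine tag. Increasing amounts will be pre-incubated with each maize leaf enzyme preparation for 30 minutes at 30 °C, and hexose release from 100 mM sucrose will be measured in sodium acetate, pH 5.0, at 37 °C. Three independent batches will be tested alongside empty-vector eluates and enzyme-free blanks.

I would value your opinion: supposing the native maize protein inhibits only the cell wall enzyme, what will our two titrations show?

This inhibitor family needs two disulfide bridges, so misfolding would be a real concern in ordinary, reducing E. coli cytoplasm. However, Rosetta-gami carries trxB and gor mutations that allow cytoplasmic disulfides to form, and a small protein recovered from its soluble fraction is likely to be active. A partly misfolded batch would raise the dose needed without changing which enzyme is inhibited. Pre-incubation allows binding before sucrose can compete, and pH 5.0 suits the interaction.

Cell wall invertase activity should therefore fall progressively towards a low plateau as Zm-INVINH4 increases, while vacuolar activity stays near the empty-vector level over the same range, with this pattern in all three batches.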